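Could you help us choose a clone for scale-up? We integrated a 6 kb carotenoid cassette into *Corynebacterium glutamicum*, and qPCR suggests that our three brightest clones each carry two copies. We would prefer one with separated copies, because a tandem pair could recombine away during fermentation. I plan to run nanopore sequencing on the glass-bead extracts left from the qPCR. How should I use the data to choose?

Make fresh DNA first. Spanning a tandem pair takes more than 12 kb, and your bead extracts may be only 2–8 kb. Simply switching to detergent is unlikely to lyse this organism.

1. Use Zymolyase 100T, which supplies protease alongside glucanase and can help despite the absence of yeast glucan. Per 25 ml culture pellet, add 30 units in 2 ml of 2 mM EDTA, 5 mM DTT, 250 mM NaCl, 1 mg/ml RNase A, 2% (w/v) SDS, and Triton X-100 and Tween-80 at 2% (v/v) apiece.
2. Allow 30 minutes at 50°C followed by 3 hours at 37°C. Recover the DNA gently with phenol:chloroform:isoamyl alcohol and then isopropanol.
3. Confirm a size near 20 kb by gel. The recipe is lightly tested and its mechanism uncertain, so also process one clone without enzyme.
4. Sequence, and classify each clone from reads linking the cassettes to both chromosomal flanks. Favour one with two distinct insertion sites. Reads can fall well short of the extracted length, so treat a clone without spanning reads as unresolved.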